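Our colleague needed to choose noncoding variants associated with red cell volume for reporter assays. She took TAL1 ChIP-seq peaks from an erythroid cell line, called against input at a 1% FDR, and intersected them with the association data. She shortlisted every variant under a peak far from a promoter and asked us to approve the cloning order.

Hold the order until the peaks are filtered. TAL1 occupies accessible DNA, yet a quarter or more of significant calls may lie in closed chromatin and mostly fail validation. These are chiefly distal, so your shortlist concentrates them. Obtain a DNase map from this line or from primary erythroblasts, keep only peaks whose strongest 250 bp directly overlaps a sensitive region, and repeat the variant intersection. Save the excluded peaks, since a few may be real, and spot-check both groups by ChIP-qPCR before paying for constructs.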